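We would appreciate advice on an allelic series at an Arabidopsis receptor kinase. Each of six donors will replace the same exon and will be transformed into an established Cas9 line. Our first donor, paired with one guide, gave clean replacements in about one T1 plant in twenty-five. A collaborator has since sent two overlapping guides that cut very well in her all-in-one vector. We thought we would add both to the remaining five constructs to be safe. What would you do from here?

I would leave both out for now. A precise rate of 4% is worth protecting, and backup guides are not necessarily harmless. Once a guide is efficient, adding others or repeating it may fail to raise cutting and can make clean replacements several times rarer.

Begin by testing your guide and her two individually in your own Cas9 line, scoring indels in roughly twenty transformants per guide. A guide that excels in her vector could be mediocre in your plants. Put one cassette of whichever performs best into the remaining donors.

When genotyping, keep one tally for plants with a positive junction and another for precise plants. The second requires a correct full-length allele amplified with primers beyond both homology arms, with sequencing to distinguish your replacement from the native exon. Base every construct decision on that tally. Junction positives can remain abundant while precise events disappear.

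For numbers, divide three by the precise rate. At 0.04, about 75 transformants per donor give a 95% chance of at least one replacement. Grow more if you want independent lines.

Keep the single cassette wherever it returns a few percent. If targeting proves poor, perhaps one plant in two hundred, extra cassettes become a sensible experiment. Try three copies of the best guide or a mixture of guides, and also try the second-best guide by itself. Always transform the original construct in the same round. There appears to be no need for a different U6 promoter in each cassette.

Then ask whether the additions really raised indels and precise yield. Use Fisher's exact test on precise counts, or a trend test across cassette numbers, and treat small counts cautiously.

Only a little evidence lies behind this rule, and not every lab sees the same pattern. You can check it by building one donor both ways before committing the series.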